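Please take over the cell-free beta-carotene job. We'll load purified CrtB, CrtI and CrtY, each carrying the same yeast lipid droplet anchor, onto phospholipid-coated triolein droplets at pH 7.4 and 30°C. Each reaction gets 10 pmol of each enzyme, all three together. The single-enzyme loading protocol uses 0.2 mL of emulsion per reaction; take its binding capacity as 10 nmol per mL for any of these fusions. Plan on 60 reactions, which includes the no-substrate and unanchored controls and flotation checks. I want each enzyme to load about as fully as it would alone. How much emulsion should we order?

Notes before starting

Sixty reactions at 0.2 mL come to 12 mL if the single-enzyme volume carries over. All three fusions use the same anchor, so they will draw on the same surface, and I need to see whether sharing it costs anything. At 10 nmol per mL, each reaction has room for 2 nmol, or 2,000 pmol. I am adding 30 pmol altogether, which is 1.5% of capacity, compared with 0.5% for one enzyme.

That takes the free surface from 99.5% to 98.5% at full binding. Even with a weak anchor, where loading follows the available surface almost proportionally, the bound amount of each enzyme would drop by only about one percent. Flotation would never resolve that, so tripling the emulsion buys nothing useful.

The proteins differ in size, and CrtI may oligomerize, so their footprints need not be equal. But the capacity I was given applies to any of these fusions, and even a tenfold overestimate would leave 85% of the surface vacant. Nor can I see the carotenoids crowding them off. Loading comes before appreciable product formation, and phytoene, lycopene and beta-carotene should mostly partition into the triolein. Extra oil would, if anything, dilute the intermediates that the next enzyme has to find.

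That leaves the count and the handling losses. The no-substrate controls, unanchored controls and flotation checks are already inside the sixty, so I should not add for them again. Emulsion does cling to tips and tubes, and the last bit in a bottle is awkward to recover, but a couple of millilitres will cover sixty transfers comfortably.

I will order 14 mL, of which 12 mL is for the reactions and 2 mL is dispensing allowance, and load all three enzymes together on the usual 0.2 mL. With capacity exceeding total protein more than sixtyfold, I have very little doubt that each will load about as fully as it does alone.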